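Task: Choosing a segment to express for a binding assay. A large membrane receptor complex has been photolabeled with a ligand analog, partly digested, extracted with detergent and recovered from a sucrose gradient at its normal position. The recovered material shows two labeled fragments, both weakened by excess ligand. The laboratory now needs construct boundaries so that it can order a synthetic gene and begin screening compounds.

Possible problem: A construct based on these two fragments may omit a major contact. Cleaved complexes can lose a labeled domain with barely any change in sedimentation. How often this happens is unknown, and the evidence is sparse.

Check: Run stained gels and label detection on every fraction and the pellet, with and without competitor. Identify all competable bands by mass spectrometry, including those among labeled contaminants near the top. Neither location nor competition reveals which protein a band came from. Total each receptor fragment's competable signal across fractions, scaled for loading, and compare recovery with an undigested control.

Confirm: Label and digest purified receptor, then apply the whole mixture to a gel. Suspect shedding if it shows labeled bands that the peak lacks, bearing in mind that purified receptor may label or cleave differently.

Action: Set boundaries using all labeled regions, wherever they sedimented. Leave room around ends inferred from gel mobility. Distant segments may form a single pocket, so verify that the construct binds ligand before screening.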